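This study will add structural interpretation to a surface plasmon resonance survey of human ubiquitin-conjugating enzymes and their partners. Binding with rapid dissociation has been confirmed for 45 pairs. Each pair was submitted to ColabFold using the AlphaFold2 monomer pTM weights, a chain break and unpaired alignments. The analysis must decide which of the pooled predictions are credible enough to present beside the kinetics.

Predictions will be classified primarily by interface energy after constrained relaxation. Energy distinguishes near-native from incorrect poses better than AlphaFold's confidence, probably because misdocked chains often barely touch. Interface pLDDT adds little over pTM and approaches energy only for highly accurate models.

1. Rosetta FastRelax will relieve clashes under unramped backbone and side-chain coordinate constraints, with input side chains, -ex1, -ex2, hydrogen optimisation and His/Asn/Gln flips enabled.
2. InterfaceAnalyzer will calculate REF15 cross-interface energy. Values of about −16 Rosetta units or lower will be provisionally accepted.
3. Mean pLDDT above about 84 within 4 Å of the partner (zero without contacts), or pTM above 0.8, will count as corroboration. Moderate confidence will not veto good energy.
4. Because findings differ between laboratories, related solved complexes will serve as controls. We will refit cutoffs to maximise sensitivity plus specificity, bootstrap by complex, and test energy against confidence and, among models with contacts, interface area.

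Scores will not be used to infer binding or to declare any pair's best model.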